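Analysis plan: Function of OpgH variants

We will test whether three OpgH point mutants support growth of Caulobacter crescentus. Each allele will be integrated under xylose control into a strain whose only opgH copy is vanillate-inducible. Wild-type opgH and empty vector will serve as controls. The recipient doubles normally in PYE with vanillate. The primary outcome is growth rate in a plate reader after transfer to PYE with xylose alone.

Strain preparation. All five derivatives will be made at 30°C in M2G containing 0.5 mM vanillate, from the recipient culture through recovery, selection and restreaking. Plates will receive three to five days. Using the assay medium would be convenient, but construction in this background can fail in PYE regardless of how well the recipient grows there. Low osmolarity is the suspected cause, although the evidence is only qualitative.

Missing strains. Failure to obtain a derivative will not be scored as allele toxicity or loss of function. We will first check recovery of the two controls and verify the medium and inducer at every stage. Any attempt that passed through PYE will be repeated wholly in M2G before additional colonies are examined. Salt-supplemented PYE is not a validated replacement.

Growth analysis. Verified clones will be precultured in PYE with vanillate, washed and shifted to xylose. We will estimate the slope of log optical density after the empty-vector control slows, and express each rate relative to the wild-type allele. Parallel wells retaining vanillate will check each clone's health.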